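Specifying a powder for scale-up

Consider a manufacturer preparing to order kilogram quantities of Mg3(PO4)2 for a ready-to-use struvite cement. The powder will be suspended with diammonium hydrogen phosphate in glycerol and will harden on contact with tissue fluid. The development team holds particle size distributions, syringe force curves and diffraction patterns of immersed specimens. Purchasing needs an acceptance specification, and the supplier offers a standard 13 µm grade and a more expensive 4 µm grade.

The specification should make the coarse grade the main ingredient and set a lower size limit as well as an upper one. A simple maximum would admit powder that yields hardly any struvite.

Surface area is a poor guide because the paste contains no water of its own. Fine particles appear to restrict its entry, even into small volumes. Overall conversion changes little, but the monohydrate dittmarite displaces the hexahydrate struvite.

Fine powder is best purchased separately as a handling aid. One part to three parts coarse can substantially reduce injection force and improve cohesion, at some cost in struvite. Used alone, it can make injection harder.

Before ordering, compare candidates at equal salt content and powder loading. Measure plateau force in the final syringe, and quantify struvite, dittmarite, newberyite and residual powder by Rietveld refinement after three and seven days of immersion. Adopt the smallest workable fines fraction and retest after storage.

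These checks matter because the guidance rests on one formulation. It establishes neither a benefit above 13 µm nor better healing from more struvite.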